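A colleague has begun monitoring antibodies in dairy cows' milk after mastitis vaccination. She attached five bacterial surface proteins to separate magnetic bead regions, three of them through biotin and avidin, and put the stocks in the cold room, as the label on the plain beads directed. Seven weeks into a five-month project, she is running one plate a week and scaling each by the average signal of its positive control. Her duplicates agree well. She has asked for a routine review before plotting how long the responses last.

The main change needed is to store the coupled beads frozen in single-run portions. The label applies to beads without protein. Over weeks at 4°C, less stable antigens can give rising or falling signals, with her three biotinylated proteins at greatest risk. An average scaling factor cannot correct both directions, and duplicates will still agree because they share equally aged beads.

She should plot her existing controls separately for each antigen, then make a new batch as follows.

1. Once the beads are coupled, loaded and blocked, suspend each region in PBS, pH 7.4, containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. They need no glycerol.
2. Count the beads and fill one tube per region for each remaining run, plus spares. Allow 500 beads per well so that at least 30 are read. For 96 wells and 25% excess, each tube holds 60,000.
3. Move the tubes straight to −80°C in a dark box, leaving one per region at 4°C.
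4. After 24 hours, test thawed against chilled beads with a triplicate dilution series of positive bovine serum covering all five proteins. The curves should overlap, with a coefficient of variation between conditions (100 × standard deviation / mean) generally below 10%. Any protein that fails should be coupled fresh in smaller lots.
5. Each week, thaw, resuspend and pool one set. Discard leftovers, since repeated freezing is untested.
6. Put freshly thawed control serum on every plate and follow each antigen within its linear range, investigating movement either way. Run any replacement batch beside the current one, starting with this changeover.

Tolerance of freezing rests on short-term evidence with viral antigens, so steps 4 and 6 matter for her bacterial proteins. Six months frozen and one month chilled are only working limits. Wherever her old controls have drifted, she should retest the saved milk on the new beads before drawing the curves.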